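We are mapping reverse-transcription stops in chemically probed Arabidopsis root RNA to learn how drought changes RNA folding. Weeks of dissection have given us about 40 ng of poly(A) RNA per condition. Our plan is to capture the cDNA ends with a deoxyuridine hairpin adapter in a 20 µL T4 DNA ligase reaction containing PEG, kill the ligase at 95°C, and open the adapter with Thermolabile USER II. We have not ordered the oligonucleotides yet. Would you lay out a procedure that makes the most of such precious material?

Your biggest gain will come from cleaning up the ligation before USER II goes in. Staying in one tube looks economical, but only around 10% of the ligated cDNA gets opened there, and the rest amplifies poorly. A column sacrifices about a tenth and leaves you with roughly eightfold more cleaved template.

1. Order the adapter with its dU in the base-paired stem, where cutting is more efficient than in the loop.
2. After ligating and heating, let the tube cool and add 30 µL of water.
3. Bind the sample to a silica column suited to short single strands, such as RNA Clean & Concentrator, wash it, and elute with 16 µL of water.
4. Mix in 2 µL of 10× CutSmart buffer and 2 µL of USER II at 1 U/µL.
5. Digest for 15 minutes at 37°C.
6. Pass the digest through another column. This takes out most of the small adapter pieces that could pair with primers, so no gel purification is needed at this stage.
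7. Find the lowest cycle number that gives enough library.

Rehearse everything, including the heating, on a cDNA mimic of known length. Free adapter is a misleading control because it cuts readily even in PEG ligation buffer. Load equal digested and undigested portions on a denaturing gel and measure the intact ligated band:

Cleaved fraction = 1 − (treated intensity / untreated intensity).

Determine column recovery separately with an oligonucleotide the size of your product, then calculate:

Usable template = cDNA × ligation efficiency × first recovery × cleaved fraction × second recovery.

Expect about two-thirds of ligated molecules to remain usable. That estimate comes from model oligonucleotides, and your scarce root cDNA may fare worse, so check recovery near your real input. The cause of the inhibition is unknown, so do not assume that diluting or digesting longer can replace the column.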